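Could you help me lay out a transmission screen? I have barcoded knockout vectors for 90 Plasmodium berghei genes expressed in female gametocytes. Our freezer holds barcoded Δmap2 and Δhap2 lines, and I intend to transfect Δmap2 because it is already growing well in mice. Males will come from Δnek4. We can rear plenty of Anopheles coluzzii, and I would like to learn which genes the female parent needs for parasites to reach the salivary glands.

Thaw the Δhap2 line. The choice of female donor matters most here, because healthy blood growth and a male-specific phenotype do not establish that a mutation is harmless after fertilization. In crosses to Δnek4, expect the Δmap2 barcode to hold at half the reads in blood, then drop and vary widely in oocysts and sporozoites. Faulty sporozoite development is suspected. The evidence is narrow, so test whichever donor you use in your own insectary.

1. Pilot the Δhap2 cross all the way to glands before scaling up. Collect blood from day 5 after transfection, once selection has removed parasites lacking a target barcode, and include the blood used for feeding. Take midguts about 12 days and glands 21 days after the feed.
2. Calculate background reads / (background reads + target reads) in each sample. Provided each mutant carries exactly one barcode of each kind, this should stay near 50%. If mosquito values fall, or scatter well beyond the blood replicates, change donors.
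3. Once the donor passes, divide your genes into three pools of about 30, adding controls with known transmission defects. Give each pool four replicates of about 50 mosquitoes, since each insect supplies only around 20 oocysts. Minimize mouse passages and distrust mutants starting under about 1%.
4. Express each target as a fraction of target reads alone, and divide its midgut and gland frequencies by its frequency in the matching feed. This prevents background loss from inflating targets, although it cannot undo genetic interactions.
5. Verify that the controls are depleted, run the pools in wild-type parasites to expose background interactions in blood, and confirm hits with clonal knockouts.

Interpret unchanged barcodes cautiously, because the male's intact allele can rescue genes expressed from the zygote onward. Also, a mutant that copies its DNA without forming sporozoites will look normal until you sequence the glands.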